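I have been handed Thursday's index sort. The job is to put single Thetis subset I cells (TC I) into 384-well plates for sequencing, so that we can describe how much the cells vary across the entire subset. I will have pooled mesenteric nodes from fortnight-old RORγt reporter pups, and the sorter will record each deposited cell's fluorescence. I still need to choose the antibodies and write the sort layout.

Most people would start by collecting reporter-positive cells. But TC I are so low in RORγt that almost half would never reach my plates, and I cannot study variation in cells I have thrown away. Fate mapping would overlook most of those too.

I will instead deposit live CD45+ singlets that are lineage-negative, CXCR6−, MHCII-high and NCAM1+, whatever their reporter brightness. The index file can retain that measurement for later. Since this gate has little validation beyond one reporter line, I will check that the reporter-negative wells have TC I transcriptomes.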